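Dear student,

Whenever a number can climb for a reason other than the one you care about, ask whether your groups differ in that reason.

People who map proteins on DNA count the fragments that an antibody pulls down. Certain sites contribute more fragments to begin with, probably because their chromatin breaks up and is recovered readily, and so they look rich in protein. The cure is to count captured fragments per starting fragment.

Memory researchers may score the answer "new" to a near-copy of a picture as sharp discrimination. Yet someone who cannot retrieve the original says "new" too, so hard-to-recall pictures gain points. Offering the answer "similar" helps separate the routes. Both scores blend two contributions under one name.

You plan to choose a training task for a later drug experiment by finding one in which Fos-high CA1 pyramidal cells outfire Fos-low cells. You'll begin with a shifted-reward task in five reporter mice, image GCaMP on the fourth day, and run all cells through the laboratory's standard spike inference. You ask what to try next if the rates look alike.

Your rates blend spike number with fluorescence per spike, much as fragment counts blend binding with supply. In slices, Fos-induced cells give smaller transients for identical spikes, though their kinetics and intrinsic electrophysiology are similar. We don't know why. The software will probably miss more of their firing, and you could abandon a task that works.

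Read a draw as suggesting more spikes, or another pattern, in Fos-high cells, and keep the task for now. Examine transient rate, amplitude, duration and integral separately, since longer transients escape event counts. Unlike adding a response option, though, this won't separate the two contributions. For that you need a denominator, as the DNA mappers do. Trigger counted spikes and bursts in both classes in slices, measure integrated signal per spike, and, if responses are roughly linear, divide each class's integrated signal per second by its own value.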